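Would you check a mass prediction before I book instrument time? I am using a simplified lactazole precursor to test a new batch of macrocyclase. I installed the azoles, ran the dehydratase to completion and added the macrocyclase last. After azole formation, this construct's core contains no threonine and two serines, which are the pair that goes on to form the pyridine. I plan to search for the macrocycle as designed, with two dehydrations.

Your designed mass is the right target. Finishing dehydration before adding macrocyclase gives a product 18 Da light with wild-type lactazole, because a normally spared serine has time to react. Your core has no spare serine or threonine, so complete dehydration is exactly the pattern you want.

Confirm that the azole intermediate lost 36.022 Da, then subtract the leader amide and 18.011 Da from the dehydrated peptide's mass. Extract the corresponding ion, with the routine traces one water either side, and verify the peak by MS/MS.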